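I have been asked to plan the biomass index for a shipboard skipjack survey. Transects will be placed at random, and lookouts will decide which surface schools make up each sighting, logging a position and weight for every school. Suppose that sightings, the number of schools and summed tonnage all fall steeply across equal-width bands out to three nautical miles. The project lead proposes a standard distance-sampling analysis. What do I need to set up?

The lookouts define the groups, so I should think about what a fall in sightings means. On bluefin survey flights, sightings get rarer and larger with distance while the schools and biomass recorded stay nearly even. Scaling up in that situation risks adding fish that are already in the log, and I would try a plain strip first.

Here, though, schools and tonnage fall too. Bundling five schools into one sighting still leaves five schools and their full weight, each at its own position, so regrouping cannot produce this decline. Random placement also means that fish should, on average, be no more plentiful beside the track than two miles off it. The lookouts would really be missing distant fish.

That makes it an ordinary detection problem. I need perpendicular distances, a truncation point for the sparse tail, and sighting size as a candidate covariate, since large groups tend to be visible farther away. I will compare half-normal and hazard-rate fits, divide each sighting's tonnage by its estimated detection probability, and bootstrap transects for intervals. We go ahead with distance sampling as proposed.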